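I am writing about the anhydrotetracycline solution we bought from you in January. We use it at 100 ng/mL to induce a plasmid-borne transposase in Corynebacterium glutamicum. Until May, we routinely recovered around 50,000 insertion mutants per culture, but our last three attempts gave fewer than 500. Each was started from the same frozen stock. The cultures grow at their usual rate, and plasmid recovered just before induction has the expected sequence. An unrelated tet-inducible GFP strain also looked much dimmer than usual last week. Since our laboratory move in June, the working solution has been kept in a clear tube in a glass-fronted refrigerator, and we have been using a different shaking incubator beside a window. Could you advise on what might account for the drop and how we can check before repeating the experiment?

The most likely cause is that the anhydrotetracycline has degraded in the light. It is light sensitive, and both the clear tube in a glass-fronted refrigerator and the incubator beside the window could contribute. Weak induction in an unrelated GFP strain points the same way, while normal growth and the correct plasmid sequence make a strain problem unlikely.

Please prepare a fresh stock from powder, or use an unopened aliquot that has been kept frozen and dark. A convenient working stock is 100 µg/mL in ethanol, diluted 1:1,000 into the culture. Store small aliquots at -20 °C in amber or foil-wrapped tubes and add the inducer just before use. If you also use it in agar, add it once the medium has cooled to about 50 °C and keep the plates dark.

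The quickest check uses your GFP strain. Split one culture into old solution, fresh solution and no inducer, using 100 ng/mL, and run foil-wrapped and uncovered flasks of each in the new incubator during daylight. Compare fluorescence per unit of optical density after your usual induction time. If the old solution gives a weak signal even under foil, it has deteriorated in storage. If the fresh solution works only under foil, light is destroying it during incubation. You may well see both effects.

If fresh solution is also weak in the dark, check the incubator with an independent thermometer in a flask of water, and review any changes in medium since the move. Then try a series of 50, 100, 200 and 400 ng/mL, watching for growth inhibition at the upper end. Should that fail, please send us the lot number and your results so that we can investigate.

Once GFP is back to normal, run one small, foil-wrapped mutagenesis alongside an uninduced control and confirm the yield before scaling up. I would discard the old working solution after the comparison, since adding more would give an unpredictable dose.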